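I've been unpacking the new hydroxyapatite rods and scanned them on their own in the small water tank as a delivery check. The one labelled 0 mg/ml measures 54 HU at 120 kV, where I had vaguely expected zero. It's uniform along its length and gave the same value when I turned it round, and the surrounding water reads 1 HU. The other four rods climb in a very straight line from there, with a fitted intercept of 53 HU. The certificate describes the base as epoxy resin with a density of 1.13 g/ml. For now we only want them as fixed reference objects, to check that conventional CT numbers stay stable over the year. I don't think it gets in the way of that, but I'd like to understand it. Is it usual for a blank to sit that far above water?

Yes, that's usual for a plain epoxy base, and nothing here suggests a faulty rod. The label means that it contains no hydroxyapatite, so you are measuring the resin itself. It would only read near zero if it had been formulated to be water-equivalent.

At 1.13 g/ml you might expect about 130 HU from density alone. Epoxy has slightly fewer electrons per gram than water, though, and being mostly carbon it has less photoelectric absorption, which makes 54 HU quite reasonable. Your 53 HU intercept agrees, showing that the other four rods share the same base, and water at 1 HU shows that the scanner's zero is fine.

Go ahead and use them for stability checks. Take five or so scans now, repositioning between them, to get a baseline mean and spread for each rod. Keep the kV, kernel, slice thickness, tank and rod positions fixed, and record the water value each time. The kV matters even for the blank, which should read lower at 80 kV. Dry the rods after use, since epoxy takes up a little water with prolonged soaking.

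If you later use them to calibrate bone density, allow for the resin offset, because applying that line directly to tissue would underestimate the mineral content.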